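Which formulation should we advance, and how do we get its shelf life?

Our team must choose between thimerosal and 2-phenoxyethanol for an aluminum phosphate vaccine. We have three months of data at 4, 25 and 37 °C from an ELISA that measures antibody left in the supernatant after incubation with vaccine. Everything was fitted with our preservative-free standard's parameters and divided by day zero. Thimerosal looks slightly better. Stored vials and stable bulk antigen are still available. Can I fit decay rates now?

Best answer: Rates fitted now could favor the wrong preservative and promise too long a shelf life. Thimerosal accompanies the supernatant into the antigen-coated wells and can lower the upper plateau and change the slope, probably by acting on the coating or antibody. The missing signal gets counted as antigen. Dividing by day zero need not cancel this when curve shapes differ, and the size of the error is unknown. Remeasure first.

1. Confirm coating and antibody levels by checkerboard titration. Compare unconstrained curves of unstressed vaccine with and without each preservative.
2. Give each formulation an unstressed reference of identical composition, preservative included. Refrigerated vials may have decayed, so consider making references from stable bulk each assay day, adding preservative at a fixed time before testing. This extension is untested, so track whether those references agree between days.
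3. Block references and stored samples 1:1 in casein with 0.05% Tween-20 for one hour. Dilute identically in roughly 1.5- to 2.2-fold steps, rotate with antibody overnight at 4 °C, spin for three minutes at 1,600 × g and assay the supernatants together.
4. Model each reference as signal = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal concentration. For its stored samples, including refrigerated ones, let only EC50 vary.
5. Compute percent remaining as 100 × reference EC50/sample EC50.
6. Verify matching shapes, 80–120% dilution recovery and relative standard deviations within 20%. Include antigen-free placebos for interference and a preservative-free arm with its own reference, since matching hides immediate damage.

Rank the formulations within one run. The order may change, because thimerosal can also truly destabilize antigen, lowering the half-loss temperature by several degrees. Then collect further time points this way and fit decay rates using values above your quantification limit. A shelf-life claim will need real-time data and verification of the assay for prolonged storage.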